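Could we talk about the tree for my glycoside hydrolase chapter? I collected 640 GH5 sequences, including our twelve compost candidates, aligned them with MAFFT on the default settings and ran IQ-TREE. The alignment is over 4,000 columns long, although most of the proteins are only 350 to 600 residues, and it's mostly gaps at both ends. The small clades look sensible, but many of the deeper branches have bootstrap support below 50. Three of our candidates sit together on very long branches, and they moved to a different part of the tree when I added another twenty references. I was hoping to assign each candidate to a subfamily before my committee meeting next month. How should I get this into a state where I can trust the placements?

Your alignment is the likeliest problem. GH5 proteins often carry binding modules, linkers and other domains, so you are probably aligning unrelated regions. I would rebuild from catalytic domains alone.

1. Locate the domains with dbCAN or HMMER and extract them, usually about 300 residues each. Set aside fragments covering less than roughly 70% of the model.
2. Include characterised CAZy members of each relevant subfamily, plus close database matches to your three unstable candidates to break up their long branches.
3. Realign with MAFFT using `--localpair --maxiterate 1000`, check that both catalytic glutamates line up, and trim gently with trimAl using `-gt 0.1`.
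4. Run IQ-TREE with `-m MFP -B 1000 -alrt 1000 -bnni`, with and without those three.
5. Assign candidates that fall within a reference subfamily with ultrafast bootstrap of at least 95 and SH-aLRT of at least 80, then cross-check with dbCAN's subfamily hits. Weak deeper branches needn't undermine these assignments.

Inspect the three first, since truncations, frameshifts or chimeric assemblies could explain their behaviour. If they are intact, place each separately on a reference tree with EPA-ng. Landing in different clades would suggest that long-branch attraction grouped them. If they remain unstable, report them to your committee as unassigned GH5s, as not every member belongs to a defined subfamily.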